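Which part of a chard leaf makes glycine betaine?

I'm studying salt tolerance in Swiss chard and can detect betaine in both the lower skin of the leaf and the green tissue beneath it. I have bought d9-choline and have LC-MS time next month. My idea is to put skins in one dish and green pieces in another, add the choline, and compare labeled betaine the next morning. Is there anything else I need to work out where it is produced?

**Best answer**

Give the choline to whole leaves and take the skin off only when you harvest. A tissue sitting alone in medium may fail to keep what it makes. Lupin epidermis is a major alkaloid source, yet you can expect it to lose nearly its whole stock within hours of floating. If chard behaves similarly, your dishes would favor the green tissue regardless of the truth. Sampling the liquid is no guarantee, because the cause could be cell death or metabolism as well as export.

The evidence for this is narrow and may not extend to chard. You can check by measuring unlabeled betaine in skins before and after a night in medium.

Here is what I would run:

1. Stand detached leaves with their cut petioles in aqueous d9-choline under normal growth conditions. Give controls unlabeled choline. Try 5 mM in a pilot, since that concentration is borrowed from lysine feeding in lupin.
2. Collect three or more leaves at each of 0, 6, 10, 18 and 24 hours. Keep the early points, because movement blurs the differences later. Extend the series if labeling is faint.
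3. Peel each leaf as you collect it, and drop skin and remainder into liquid nitrogen separately.
4. Remember that the remainder includes upper epidermis. For mesophyll with some veins, attach a piece to a slide upper side down, freeze it on dry ice and scrape the exposed tissue.
5. Measure labeled choline, labeled betaine and unlabeled betaine, correcting for tissue mass and an internal standard distinct from your labeled product.
6. Plot labeled betaine and 100 × labeled / (labeled + unlabeled) against time. A source usually leads on both, though pool size affects the percentage. Check whether the leader simply received more choline.

Even a clear lead could reflect quick import. Back it up with qPCR for choline monooxygenase in fresh fractions, or with mass spectrometry imaging at the early harvests.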